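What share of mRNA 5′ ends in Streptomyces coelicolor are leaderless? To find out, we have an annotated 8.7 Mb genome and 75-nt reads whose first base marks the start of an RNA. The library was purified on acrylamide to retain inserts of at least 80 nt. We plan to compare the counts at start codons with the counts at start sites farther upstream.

First find and trim the 3′ adapter, retaining each insert's length and its 5′ end. Short inserts survive gel purification, and adapter can appear in roughly half the reads.

To see why this matters, let A and B be the numbers of leaderless and leadered inserts. Let a and b be the fractions of each that are long enough to align untrimmed. Direct end-to-end alignment reports aA/(aA + bB), which equals the library's real share, A/(A + B), only if a = b. Since loci can differ in insert length, we cannot assume that equality.

Trimming raises both recoveries. Raise them further by shortening unaligned reads from the 3′ end, one base per round, until they match exactly. A k-base prefix has about 2G/4^k accidental matches in G bases, or 0.016 at 15 nt here, making that a reasonable starting floor.

Then compute the share separately for full-length reads, adapter-verified short inserts and the remaining rescues. If the values disagree, report each. Short inserts need not represent complete mRNAs, and these reads alone cannot settle whether they do.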